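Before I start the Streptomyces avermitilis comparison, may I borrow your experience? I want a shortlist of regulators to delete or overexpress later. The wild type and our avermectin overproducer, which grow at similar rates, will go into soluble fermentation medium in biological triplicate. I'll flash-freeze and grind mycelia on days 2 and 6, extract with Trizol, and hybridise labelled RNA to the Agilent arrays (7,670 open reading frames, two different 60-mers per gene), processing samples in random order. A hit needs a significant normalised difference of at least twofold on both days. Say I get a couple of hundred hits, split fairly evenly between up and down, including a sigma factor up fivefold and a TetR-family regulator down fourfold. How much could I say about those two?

Let's ask what the array would have to do to invent those two differences. Labelling and probe efficiency vary with sequence, but we compare each probe with itself across two nearly identical genomes, so those effects largely cancel. If we use two colours, we balance the dyes between strains. Normalisation could mislead if most transcripts moved one way, but a couple of hundred hits is under 3% of the genes, and the even split gives no hint of distortion. Residual biases of roughly tens of percent could move borderline hits, but are unlikely to create fourfold or fivefold changes on both days.

Cross-hybridisation deserves a thought, because the genome is GC-rich and both genes belong to large families. However, shared protein folds seldom mean near-identical stretches of 60 nucleotides. If both probes agree, a relative would have to dominate two different sequences and itself differ strongly between strains. That is unlikely, and general background tends to compress ratios.

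We could also be comparing different growth stages, but similar growth rates and a difference that persists from day 2 to day 6 make a simple timing offset a poor explanation.

So we could say with good confidence that the sigma factor's transcript is more abundant, and the TetR regulator's less abundant, in the overproducer in this medium, by roughly the measured amounts. Both belong on the shortlist, which is what this design is meant to deliver. Whether they drive production, respond to it or merely changed during strain improvement is for the genetics to establish. We would go ahead, check probe agreement and confirm the two by RT-qPCR, then overexpress the sigma factor and delete the TetR gene in the wild type. Measuring avermectin in those strains, and after the reverse changes in the overproducer, will show whether each matters and in which direction.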